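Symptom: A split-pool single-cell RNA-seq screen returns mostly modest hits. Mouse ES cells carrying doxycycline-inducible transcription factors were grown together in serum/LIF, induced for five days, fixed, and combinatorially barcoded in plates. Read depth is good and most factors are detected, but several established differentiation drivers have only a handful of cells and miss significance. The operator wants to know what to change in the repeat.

Fix the main sample about 24 hours after induction. Potent factors alter the transcriptome within 12–24 hours despite LIF, after which slower division and increased death thin out their cells. This happens in the dish, whatever the sequencing platform. Relative abundance follows roughly exp(−Δr × t), where Δr is the net growth deficit. Falling behind by one doubling a day leaves an eighth after three days and about 3% after five, so a library can look nearly complete while its best factors are untestable.

1. Confirm the timing, since the supporting evidence is narrow. Induce a few known strong and weak factors separately, record markers, counts, and death at 12, 24, 48, and 72 hours, and pick the earliest clear response.
2. Harvest the pool then, normally at 24 hours. Add an optional sample near 72 hours for slow factors, without discarding early hits that disappear. Depleting SSEA-1-positive cells from that sample might help but is untested, so keep unsorted controls.
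3. Remove the screened factors' own genes and calculate about 50 principal components.
4. Find each cell's distance d from the control centroid. Standardize it as (d − mean)/SD, using the mean and SD of control distances.
5. Test each factor against controls by Mann–Whitney, requiring adjusted P < 0.01. Repeat on pluripotency and lineage gene sets, and inspect the direction of change separately.
6. Show cell numbers with every score. Retest fading factors alone before concluding that their cells reverted.
7. Assess commitment in a separate culture by removing doxycycline and profiling at day 7, because early profiles capture only the start of a program.

Recalibrate if induction is slower, the cells differ, the medium supports differentiated cells, or the goal is maturation.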